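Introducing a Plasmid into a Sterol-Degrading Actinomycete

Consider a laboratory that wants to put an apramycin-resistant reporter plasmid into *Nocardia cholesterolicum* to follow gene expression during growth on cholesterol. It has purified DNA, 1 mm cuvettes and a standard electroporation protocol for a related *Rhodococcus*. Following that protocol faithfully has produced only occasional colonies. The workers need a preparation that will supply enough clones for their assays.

The most useful change is to wash at room temperature. Conventional ice-cold washing can clump this organism heavily, however well it suits a relative. Clumps probably exclude DNA and experience the pulse unevenly, so address dispersion before voltage.

Grow 100 mL of culture at 30 °C in brain heart infusion with 1% glycine and 0.25% Tween 80 to an OD600 near 1.2. Without icing it, centrifuge at 2,400 × g for 10 minutes at 15 °C. Wash three times with deionized water and once with 10% glycerol, all at room temperature, checking each resuspension for lumps. Resuspend in 0.75 mL of 10% glycerol, and only then chill.

Immediately pulse 40 µL with 5–6 µg of plasmid at 1.25 kV, 25 µF and 100 Ω. Recover in 400 µL of brain heart infusion for two hours at 30 °C, then select on 50 µg/mL apramycin for three to five days. Include a no-DNA control and verify clones by PCR.

Yields remain modest, and the evidence covers only one strain. Check the benefit by washing halves of a culture at each temperature.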